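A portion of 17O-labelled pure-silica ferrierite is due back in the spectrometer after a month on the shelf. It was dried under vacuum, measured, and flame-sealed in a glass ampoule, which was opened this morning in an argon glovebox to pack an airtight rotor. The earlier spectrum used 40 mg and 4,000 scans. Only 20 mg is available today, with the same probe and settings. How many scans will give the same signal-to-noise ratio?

Run about 16,000 scans, correcting for mass alone. Signal accumulates in proportion to mass m, enrichment x and scan count N, while noise grows as √N. The signal-to-noise ratio therefore scales as mx√N. Enrichment would fall if the powder had been in ordinary liquid water, where even hydrophobic silica zeolites can exchange roughly a tenth to a half of their oxygen in a week of stirring. This powder stayed dry in sealed glass, so x is unchanged and cancels. Thus N = 4,000 × (40/20)² = 16,000.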